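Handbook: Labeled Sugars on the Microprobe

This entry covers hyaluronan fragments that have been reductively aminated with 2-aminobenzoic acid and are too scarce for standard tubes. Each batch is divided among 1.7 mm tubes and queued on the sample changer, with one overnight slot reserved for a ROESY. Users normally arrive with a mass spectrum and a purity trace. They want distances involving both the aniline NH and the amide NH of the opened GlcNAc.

1. Prepare aliquots in 95% H2O/5% D2O at pH 6, 7, 8, 8.7, 9.0, 9.4, 9.7 and 10. Generic exchange rates suggest stopping near 8, but the aniline NH can need more base, which this amide tolerates.
2. Queue 1D spectra at the ROESY temperature, because exchange depends on temperature.
3. Give the overnight slot to the tube whose weaker linker NH looks best. Expect about 9.4, although that figure rests on one compound.
4. Compare its proton and carbon shifts with the pH 6 aliquot, because substantial changes could indicate a different conformation in base.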